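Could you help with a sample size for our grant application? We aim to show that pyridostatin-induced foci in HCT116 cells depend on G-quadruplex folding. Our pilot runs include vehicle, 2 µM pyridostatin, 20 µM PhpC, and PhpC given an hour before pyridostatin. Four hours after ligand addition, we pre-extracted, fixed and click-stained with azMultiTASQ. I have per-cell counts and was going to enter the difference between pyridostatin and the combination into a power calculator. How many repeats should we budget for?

Change the effect you are powering for first. In cells stained your way, PhpC alone can push counts up, perhaps by half in nuclei and several times over in cytoplasm. Your proposed difference could be zero, or reversed, despite real suppression, and extra repeats would not rescue it.

1. Reduce each pilot run to means for vehicle (V), pyridostatin (L), PhpC (P) and the combination (PL), one set per compartment.
2. Look at P/V, since the rise rests on little evidence and may differ in your line.
3. Express suppression as R = (PL/P)/(L/V). You need a definite increase in L over V, together with R below one.
4. Before trusting R, establish that foci are not too crowded to count and that PL − P falls short of L − V. An elevated baseline reduces fold changes automatically.
5. Power a one-sample t-test of log R against zero, using its between-run standard deviation and the smallest suppression you care about.

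The answer is a number of independent experiments. Small pilots estimate variability poorly, so also cost a scenario with a larger standard deviation.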